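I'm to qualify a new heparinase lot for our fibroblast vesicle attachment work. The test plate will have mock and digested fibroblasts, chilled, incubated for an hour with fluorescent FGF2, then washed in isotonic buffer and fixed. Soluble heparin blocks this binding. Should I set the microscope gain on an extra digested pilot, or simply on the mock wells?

Expecting a loss because a competitor causes one makes me pause. Competitors can disturb other interactions and so misrepresent their target. That may be why fibroblast vesicles, though blocked by heparin, can bind two to three times better once heparan sulfate is gone. That barrier effect varies between labs, and needs checking, with detector headroom, whenever vesicles are the probe.

But to be misled I'd have to be relying on heparin for the direction. This plate gets FGF2, whose binding to cell-surface heparan sulfate is textbook biochemistry. Active enzyme should lower the signal, and dead enzyme should leave it alone. I'll set the gain on the mock wells, just below saturation, and run the plate.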